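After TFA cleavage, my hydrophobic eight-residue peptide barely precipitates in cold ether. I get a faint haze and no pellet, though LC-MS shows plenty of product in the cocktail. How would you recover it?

Your peptide is probably staying dissolved in the TFA and ether mixture, as short hydrophobic peptides often do. Keep all the ether supernatants, because evaporating them should return the product.

I would concentrate the cocktail under nitrogen in the hood to a thin oil, then add 10 to 20 volumes of cold 1:1 ether and hexane. Chill on dry ice for 30 minutes and spin at 3,000 to 4,000 g for 5 to 10 minutes in capped tubes, using a centrifuge suitable for flammables. Wash twice with a little of the same cold mixture. Try a small portion first, and check both pellet and supernatant by LC-MS.

If that gives no solid, choose according to what you see:

- An oil or gum often turns to powder when triturated with fresh cold ether and hexane.
- A very hydrophobic peptide may precipitate when you add about ten volumes of ice-cold water to the concentrate.
- If it stays soluble, evaporate the solvents, dissolve in aqueous acetonitrile and purify directly by preparative HPLC or on a C18 cartridge. Load at the lowest acetonitrile content that keeps it dissolved, using a little DMSO if needed.

Next time, cleave in a minimal volume of 95:2.5:2.5 TFA, triisopropylsilane and water, if your residues allow, since it leaves little scavenger residue.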